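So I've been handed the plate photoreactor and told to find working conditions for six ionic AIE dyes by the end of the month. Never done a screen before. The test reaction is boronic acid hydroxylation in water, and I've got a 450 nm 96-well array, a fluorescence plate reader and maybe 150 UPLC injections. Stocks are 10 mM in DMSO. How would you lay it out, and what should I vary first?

Vary aggregation first, since it often decides whether these dyes work. Use the plate reader to test each dye against salt concentration, with hexafluorophosphate for cations and calcium or a cationic surfactant for anions. Titrate with amine and substrate present, since the medium shifts the threshold. Chloride or buffer may not aggregate the cations. Add salt last, without heating, as annealed aggregates can be less active.

Then run six dyes in three states (no additive, aggregation onset, full emission) in duplicate. With controls lacking dye, light or amine, that's about 50 injections. Start with 200 µL, 100 µM dye (1% DMSO), 5 mM arylboronic acid and 15 mM triethylamine for two hours. Leave air above the wells, cool with a fan and scatter replicates, because illumination varies.

Spend 60 injections on loading, amine and time for the best two dyes, keeping 40 for calibration and vial repeats. Choose by phenol yield against an internal standard, since brightness can mislead.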